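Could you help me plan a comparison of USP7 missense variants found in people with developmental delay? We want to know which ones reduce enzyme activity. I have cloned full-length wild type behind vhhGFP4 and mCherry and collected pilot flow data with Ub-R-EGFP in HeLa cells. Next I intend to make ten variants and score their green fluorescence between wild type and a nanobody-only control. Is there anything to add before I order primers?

Fix the backbone before making the variants. With that high-affinity nanobody, USP7 can rescue the reporter nearly completely without cleaving ubiquitin. A variant with no activity could sit well above your control and be scored as normal, just as a fully inhibited enzyme would.

First, put R35Q into the nanobody. This single interface change loosens binding so that rescue requires catalysis, yet recruitment remains useful.

Second, test it with wild type, catalytically dead C223S and no enzyme. You want bright wild type, dim C223S and a drop in wild-type signal with FT671. Should C223S stay bright, substitute E103Q for R35Q.

Third, clone your variants into the validated backbone. Group cells into logarithmic mCherry bins, fit a four-parameter logistic to mean EGFP versus mean mCherry, and find the mCherry level M that reaches a threshold set from untransfected cells. Score each as M(wild type)/M(variant).

Full-length protein in HeLa goes beyond the evidence, which covers truncated constructs in 293T, so the second step is essential. Tethering also bypasses substrate recognition, meaning a normal score cannot establish that a variant is benign.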